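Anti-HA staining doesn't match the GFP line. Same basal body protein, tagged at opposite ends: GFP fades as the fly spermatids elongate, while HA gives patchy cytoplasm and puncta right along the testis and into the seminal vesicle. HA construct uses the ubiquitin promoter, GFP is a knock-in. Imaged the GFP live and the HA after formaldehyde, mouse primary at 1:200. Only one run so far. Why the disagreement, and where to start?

I'd trust the knock-in for now, since many basal body proteins really do decline as spermatids mature. There are three likely explanations for the HA pattern, in this order:

- The staining is background, which fits patchy signal and scattered puncta all along the tract. Try the primary at 1:500 to 1:1000, spin both antibodies and block in 5% normal serum, or switch to rat anti-HA 3F10.

- The ubiquitin promoter makes excess protein that aggregates or lingers. One copy may help, but the proper fix is native expression.

- The tags really behave differently, because one disrupts the protein or the protein is cleaved. A testis western for both tags and a test of mutant rescue would address that.

Start with one run containing HA flies, untagged flies given the full stain, and HA flies with secondary only, all imaged at the same settings. Puncta in untagged flies mean background, and the secondary-only slide tells you whether the primary is needed to produce them. Puncta only in fully stained HA flies point to the construct.

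Fix some GFP testes alongside, since you are currently comparing live with fixed tissue. Also check the spermatocyte centrioles on your existing HA slide. If they are unlabeled where GFP is bright, try methanol fixation, because formaldehyde can mask centriolar epitopes.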